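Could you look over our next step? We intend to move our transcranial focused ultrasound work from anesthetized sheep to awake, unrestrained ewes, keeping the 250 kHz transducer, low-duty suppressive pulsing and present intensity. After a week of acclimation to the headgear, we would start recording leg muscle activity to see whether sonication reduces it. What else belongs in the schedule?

Add a dose-setting session before any recording. Intensities used under anesthesia provoke head shaking or other disturbance in most awake ewes, even after headgear acclimation and at just 5% duty cycle.

Watch each animal through some ten seconds of sonication. Whenever she reacts, reduce the output and try again, stopping once she stays settled. You will typically arrive near 5 W/cm² in situ pulse-average intensity, calculated as 0.256 times the free-water value, although individuals can need much less. Motor suppression is still detectable at these levels. Log each ewe's setting and use it for her recordings.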